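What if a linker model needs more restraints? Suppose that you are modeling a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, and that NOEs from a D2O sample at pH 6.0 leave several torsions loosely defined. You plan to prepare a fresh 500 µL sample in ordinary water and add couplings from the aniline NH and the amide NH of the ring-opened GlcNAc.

An NH coupling can be read only when the proton stays in place long enough to give a resolved splitting, and in this compound at 5 °C, the best pH for reading both is 9.4. Copying pH 6.0 from the NOE sample seems tidy and safe, since amides generally fade in base, but it misses that optimum.

Dissolve 0.5 µmol in 500 µL of 95% H2O/5% D2O to give 1 mM, and adjust it to pH 9.4. Let the tube equilibrate at 5 °C, acquire a 1D proton spectrum with presaturation off, and measure the three-bond couplings directly. If the amide looks broad, check the actual pH and temperature and look for carried-over buffer, because heat and many buffers make exchange faster.

You don't need to repeat the NOEs. The compound's shifts barely change between pH 6.0 and 9.4, which supports a common structure. Confirm this for the nonexchangeable protons in your two samples, add the couplings to the restraint list, and refit the modified end with several conformers.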